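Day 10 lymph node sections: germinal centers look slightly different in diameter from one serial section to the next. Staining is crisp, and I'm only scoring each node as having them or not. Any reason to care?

No, that's expected. Germinal centers are roughly spherical, so their diameter changes as successive sections pass toward or away from the middle. With crisp staining and a yes or no score, you can carry on as you are.

Just check a few well-spaced levels before calling a node negative, since adjacent sections can all miss a small germinal center.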